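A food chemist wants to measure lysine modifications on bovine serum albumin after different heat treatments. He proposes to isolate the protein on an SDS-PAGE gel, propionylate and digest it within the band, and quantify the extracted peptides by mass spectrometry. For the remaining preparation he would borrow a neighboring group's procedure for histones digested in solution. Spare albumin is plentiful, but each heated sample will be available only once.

**1. Which borrowed step deserves attention?**

N-terminal tagging with 1% phenyl isocyanate (PIC) for 60 minutes does. In propionylated histone digests from gels, it leaves a considerable proportion untagged, reducing the tagged peaks. Using 5% for 90 minutes improves conversion there without assuring that it is complete. Albumin is a different protein, so this is a reason to check its labeling.

**2. How can he check?**

He should take a spare band through digestion and extract it without formic acid. Working in a fume hood, he should combine 10 µl of peptides at pH 8.5 with 3 µl of just-prepared 5% PIC in acetonitrile. After 90 minutes at 37 °C, he should acidify, desalt and analyze them. Searching with N-terminal PIC (+119.0371 Da) as variable lets him compare tagged and untagged areas for several abundant peptides.

**3. When should he commit the heated samples?**

Large untagged peaks would call for a look at pH and reagent freshness first. Once the spare digest shows little untagged signal, he should process the whole series under those conditions.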